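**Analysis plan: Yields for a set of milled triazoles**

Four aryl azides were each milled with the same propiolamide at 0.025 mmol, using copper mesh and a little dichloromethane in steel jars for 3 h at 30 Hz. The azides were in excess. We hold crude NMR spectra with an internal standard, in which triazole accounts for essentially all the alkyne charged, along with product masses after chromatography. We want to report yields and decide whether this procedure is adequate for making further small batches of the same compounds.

Report the 3 h yields as they stand and keep the present procedure. Short runs on mesh can mislead when bulky partners react sluggishly and leave much of the alkyne untouched. In that case, one equivalent of sodium ascorbate and 6–8 h of milling should be tried before the mesh is judged. Here the crude spectra show that the limiting alkyne has already become triazole, so neither a reductant nor extra time has anything left to convert.

For each compound, calculate the moles of triazole as the moles of standard multiplied by the ratio of product to standard integrals, with each integral divided by its proton count. Divide by the moles of alkyne charged and multiply by 100 to obtain the NMR yield. Calculate the isolated yield from the dried product's mass and molar mass on the same basis.

Tabulate both values with the milling conditions. Where the isolated yield is clearly lower, look for losses in transfer, washing or chromatography. Restrict the conclusion to these four compounds at this scale.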